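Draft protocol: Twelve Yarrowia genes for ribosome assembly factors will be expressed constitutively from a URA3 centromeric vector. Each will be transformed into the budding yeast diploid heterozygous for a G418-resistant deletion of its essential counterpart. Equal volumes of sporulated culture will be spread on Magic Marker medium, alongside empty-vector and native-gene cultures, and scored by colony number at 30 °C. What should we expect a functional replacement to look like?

Comments: The score rests on one mixed population visibly outgrowing another. In any test of that sort, modest success may add too little to be distinguished from what grows anyway.

A strong replacement should therefore give a clear excess of colonies, but a working Yarrowia gene may also give a plate resembling empty vector, and be wrongly rejected. Perhaps a third of real replacements can be missed, and even native genes sometimes are. Background colonies probably contribute, though the cause is unproven. The estimate is rough and experience differs between laboratories, so check it in this set by adding these steps.

1. Accept a clear excess once plasmid dependence is confirmed.
2. Dissect all other constructs with both controls, even where the native plate looked good. Allow about a week on nonselective medium.
3. Begin with twenty tetrads, and continue until about fifteen wild-type spores carry the plasmid. Expect at most two survivors per tetrad with empty vector, and sometimes three or four with rescue.
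4. Replica-plate everything, including the smallest colonies. Rescued spores grow on G418 and without uracil, but not on 5-FOA.
5. Record recurring rescue as "complements", adding "partial" if colonies are consistently smaller than with the native gene. Record "does not complement" only if none appears and both controls behave in tetrads. If either control fails, leave the gene unresolved.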